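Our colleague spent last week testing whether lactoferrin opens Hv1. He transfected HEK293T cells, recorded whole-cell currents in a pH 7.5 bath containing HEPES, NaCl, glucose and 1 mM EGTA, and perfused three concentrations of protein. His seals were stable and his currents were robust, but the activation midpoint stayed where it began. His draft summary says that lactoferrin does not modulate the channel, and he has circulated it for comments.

The 1 mM EGTA in the bath is what undermines this conclusion. Although it is meant only to remove inhibitory zinc, it shifts Hv1 activation by approximately −40 mV in this cell line, enough to obscure even albumin. An active protein and an inert one could both have given his result. We recommend the following work, of which the first two steps matter most.

1. Remake the bath with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, omitting chelators and added divalent ions. Use 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5 internally.

2. Reserve one aliquot for 1 mM EGTA. Record in plain bath, lactoferrin, EGTA and the combination, matching pH throughout. Include 500 µM albumin in plain bath as a positive control.

3. From −60 mV, apply 1.5 s steps up to +60 mV every 10 s. Compute G = I/(V − Vrev), with Vrev the reversal potential. Fit G = Gmax/[1 + exp(−zF(V − V½)/RT)], where z is effective gating charge, F is Faraday's constant, R is the gas constant and T is absolute temperature. Compare the midpoint, V½, across conditions.

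4. If a shift emerges, repeat with H140A, whose zinc affinity is roughly 30-fold lower. A response like that of wild type argues against simple zinc scavenging.

5. Look for a specific contact by mutating the S3–S4 loop or exchanging it with that of an insensitive homolog. Treat H193 substitutions carefully, since this residue also coordinates zinc.

6. Test association by FRET or single-molecule colocalization, alongside an unrelated protein of similar mass. Binding can persist in EGTA even when the gating response is gone.

The chelator's mechanism remains uncertain, so a shift in plain bath would not by itself establish binding. For now, his summary should say only that lactoferrin had no additional effect in EGTA.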